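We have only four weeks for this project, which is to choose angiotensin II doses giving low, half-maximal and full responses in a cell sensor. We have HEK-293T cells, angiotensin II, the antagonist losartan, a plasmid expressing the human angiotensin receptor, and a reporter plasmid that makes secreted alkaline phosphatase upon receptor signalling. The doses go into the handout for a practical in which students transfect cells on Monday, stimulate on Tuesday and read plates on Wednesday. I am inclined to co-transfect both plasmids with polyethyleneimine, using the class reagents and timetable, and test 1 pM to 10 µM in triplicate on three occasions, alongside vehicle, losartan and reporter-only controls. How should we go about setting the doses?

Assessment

The doses have to work in your students' hands, so what matters is whether anything would make your pilot curve differ from theirs. Transient transfection can produce so many receptors that occupying a small fraction saturates the reporter, pulling the half-maximal dose below the binding constant. That would matter if you were reporting receptor affinity, but the class will use the same plasmids, cells and transfection method, so the shift belongs in your answer.

Angiotensin II is also degraded by peptidases in serum and on cells, and its concentration may fall considerably overnight. However, the handout specifies what to add on Tuesday. With the same medium and timetable, your curve already includes that loss. Likewise, any background from serum phosphatase or leaky reporter expression will appear in your vehicle wells, while losartan and the reporter-only wells will show whether the rise above it depends on the introduced receptor.

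Could the range miss either end of the curve? This receptor responds at roughly nanomolar concentrations, and a simple saturation curve climbs from 10% to 90% over an 81-fold span, or about two log units. You cover seven. Even if degradation pushed the midpoint to 100 nM, your top dose would give about 99% of the maximum, and with a midpoint of 0.1 nM, your bottom dose would give about 1%.

Transfection efficiency will vary between days and students, changing the signal height and perhaps the midpoint. Yet a threefold shift either way would leave the middle dose giving 25% to 75%, still visibly intermediate. Three independent runs will show you the daily variation, and at one per week they leave a week spare.

I am confident you can go ahead as planned. Fit a sigmoid to each run, take the geometric mean of the midpoints as your half-maximal dose, and read off a low dose giving about 15% and a full dose comfortably on the plateau, all rounded for easy pipetting.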